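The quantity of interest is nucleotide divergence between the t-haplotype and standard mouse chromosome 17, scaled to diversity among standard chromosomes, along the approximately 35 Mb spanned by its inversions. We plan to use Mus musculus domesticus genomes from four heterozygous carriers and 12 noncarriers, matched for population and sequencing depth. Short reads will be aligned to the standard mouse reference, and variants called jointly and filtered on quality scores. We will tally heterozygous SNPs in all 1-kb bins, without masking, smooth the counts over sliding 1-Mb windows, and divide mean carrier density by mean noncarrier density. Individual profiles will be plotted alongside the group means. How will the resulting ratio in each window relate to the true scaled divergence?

Each carrier has one t and one standard chromosome, so its heterozygous sites count differences between them. Noncarrier heterozygosity counts differences between standard chromosomes. The ratio should therefore approximate scaled divergence, exceeding one where the t-haplotype has remained isolated and approaching one where it has exchanged sequence.

Without masking, reads from duplicate copies can collapse onto one location and produce false heterozygous calls that pass quality filters. Duplicates shared by both groups add to numerator and denominator, pulling the ratio towards one, so they cannot create a carrier excess. Only t-specific copies would do that systematically. As a rough scale, divergence of 0.5–1% gives 5,000–10,000 real sites per megabase, whereas a collapsed 20-kb duplicate differing by 2% adds about 400. Producing 5,000 false sites would take about a quarter of the window being duplicated at that divergence. That is conceivable at a large gene cluster, but implausible throughout 35 Mb of mostly single-copy sequence. Such a cluster would appear as a local peak with excess read depth in carriers, and its height should not be taken literally.

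The straightforward reading therefore holds for the regional profile. Ratios in most windows will be reasonable approximations of scaled divergence, and a broad elevation seen in all four carriers will be read as real divergence of the t-haplotype from standard chromosome 17.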